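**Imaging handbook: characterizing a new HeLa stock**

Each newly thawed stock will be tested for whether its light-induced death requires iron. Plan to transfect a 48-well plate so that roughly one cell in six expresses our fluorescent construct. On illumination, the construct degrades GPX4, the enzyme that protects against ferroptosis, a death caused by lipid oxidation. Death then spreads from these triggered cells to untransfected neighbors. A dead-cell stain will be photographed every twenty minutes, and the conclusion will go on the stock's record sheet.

Most people would first add the iron chelator deferoxamine (DFO) and count all the dead cells. In this HeLa system, however, 100 µM DFO inhibits spread without rescuing triggered cells, even after 4 or 8 hours of pretreatment. The membrane-permeable chelator 2,2′-bipyridyl rescues both groups at 100 µM. Findings are not uniform across laboratories, so test the pair on your stock.

1. Dissolve bipyridyl in DMSO at 15.6 mg/mL, which is 100 mM. A 1:1000 dilution gives the working dose.
2. Assign wells to vehicle, 100 µM DFO and 100 µM bipyridyl. This comparison matters most, because failure of DFO alone cannot exclude iron. Bring every well to 0.1% DMSO so that solvent cannot explain a difference.
3. Keep an unlit set of all three to reveal drug toxicity. Reduce the dose or exposure time of any chelator that kills in darkness.
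4. Try adding the chelators 30–60 minutes before light, and leave them in so that they cover the whole run.
5. Photograph and mark expressing cells before illumination, because their fluorescent tag is degraded too.
6. Plot percent death over time separately for triggered cells and neighbors, and compare areas under the curves. A pooled count can make reduced spread resemble partial protection of every cell.
7. If neither chelator protects, look for light toxicity or another kind of death. Use the lipid antioxidant ferrostatin-1 at 3–5 µM and an illuminated construct lacking the degradation tag. Try giving ferrostatin-1 before light, since later addition saves only neighbors in this system.
8. If only bipyridyl protects triggered cells, confirm that GPX4 is still degraded, which excludes a disabled trigger. Corroborate with ferrostatin-1 as above, because bipyridyl also binds other metals.
9. Enter the chosen chelator on the record sheet. Keep DFO if it protects triggered cells, and adopt bipyridyl if it alone does and passes step 8.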